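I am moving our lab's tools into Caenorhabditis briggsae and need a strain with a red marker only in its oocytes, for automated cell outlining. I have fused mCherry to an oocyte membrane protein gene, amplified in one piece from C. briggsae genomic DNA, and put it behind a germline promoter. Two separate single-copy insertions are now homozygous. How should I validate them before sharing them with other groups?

Check the intestine as carefully as the gonad. In C. elegans, a single-copy germline construct encoding an oocyte protein can also be expressed in the gut, possibly because its introns contain sites for intestinal GATA factors. That cause is unproven, and you will need to establish whether your species behaves similarly. The promoter alone cannot tell you.

1. Write down every native segment in the construct, including introns and untranslated regions. Any of them could carry regulatory information.

2. Search both strands of the introns for sites of tissue-defining factors, GATA factors first. Compare the count with 2Lp, the number expected by chance, where L is total intron length and p is the match probability at one position given the base composition. Hits only direct your attention.

3. Record a prediction of oocytes plus any candidate tissues, with intestine on the list if you find GATA sites.

4. Image whole animals at both normal and long exposures, alongside age-matched untagged C. briggsae at identical settings. This matters most, because gut granules autofluoresce and real signal is easily dismissed. Subtract the controls' mean gut intensity and judge what remains against their variation. An excess specific to the mCherry channel in both insertions is probably real.

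5. To trace such an excess, look for transgene RNA in the gut, which distinguishes local expression from imported protein. Then compare a version with mutated sites or synthetic introns at the same locus. If signal persists, investigate the promoter, untranslated regions and insertion site.

6. Since your software needs oocytes alone, consider rebuilding from cDNA with synthetic introns. Image that strain too, as it could be misexpressed for other reasons.

When you share the strains, describe any gut signal as a property of the transgene. It does not show that the native gene is active there.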